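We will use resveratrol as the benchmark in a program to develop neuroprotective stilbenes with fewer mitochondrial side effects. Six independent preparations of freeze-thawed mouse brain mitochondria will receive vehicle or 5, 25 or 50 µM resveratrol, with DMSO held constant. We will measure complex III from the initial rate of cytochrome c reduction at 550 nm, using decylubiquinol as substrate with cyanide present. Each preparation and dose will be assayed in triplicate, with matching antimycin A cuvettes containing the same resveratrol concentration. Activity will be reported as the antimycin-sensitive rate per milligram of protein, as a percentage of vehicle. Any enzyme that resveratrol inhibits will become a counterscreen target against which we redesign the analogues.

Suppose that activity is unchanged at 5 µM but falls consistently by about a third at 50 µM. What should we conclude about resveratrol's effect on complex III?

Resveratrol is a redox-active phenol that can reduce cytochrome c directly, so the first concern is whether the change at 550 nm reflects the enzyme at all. The matched antimycin cuvettes remove that chemistry only if it runs equally fast whether the enzyme is working or blocked. Need that be so? A compound that reduces cytochrome c, or carries electrons to it from decylubiquinol, draws on the enzyme's own substrates, so the two routes may not simply add. Suppose the total rate stays at 100 while the antimycin rate rises from 10 to 40. Calculated activity falls from 90 to 60, exactly a third, although cytochrome c is reduced as fast as ever. Six preparations would reproduce that faithfully.

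I would conclude only that 50 µM resveratrol lowers the antimycin-sensitive rate, with inhibition not yet established. The measurements already collected can show which term moved, so I would plot the total and antimycin-insensitive rates beside their difference in absolute units. A falling total with a stable background would support inhibition. A steady total with a rising background would suggest interference, and I would then require an independent readout, such as oxygen consumption, before redesigning any analogue against complex III.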